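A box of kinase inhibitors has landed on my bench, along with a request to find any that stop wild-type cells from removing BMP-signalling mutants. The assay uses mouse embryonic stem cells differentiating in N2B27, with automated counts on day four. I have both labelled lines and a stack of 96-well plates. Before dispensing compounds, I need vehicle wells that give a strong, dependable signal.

I can only detect rescue if vehicle wells show killing. Adding cells would improve counting, yet could protect the mutants: crowded wells probably use up proline, leaving their survival-promoting stress response switched on.

So I will begin with roughly 6,400 total cells per 0.32 cm² well and replace the same volume daily, keeping proline near 0.2 mM. My signal is 1 − (mutant expansion with wild type / mutant expansion in density-matched monoculture). Since reports on density conflict, I will pilot 3,200 and 12,800 too, then screen wherever the signal peaks without monocultures suffering.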